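Labels thought to be exclusive often mark other cells too, and the intended cells get the credit. A genetic reporter used to count mouse innate lymphoid cells also marks the far commoner T cells. Some slip through the usual filters and inflate the count, unless cells bearing the protein CD5 are excluded.

Similarly, fly lines sold as switching genes on only in salivary glands can kill every larva when coupled to a death gene. They probably act in vital tissues as well, making the glands seem essential.

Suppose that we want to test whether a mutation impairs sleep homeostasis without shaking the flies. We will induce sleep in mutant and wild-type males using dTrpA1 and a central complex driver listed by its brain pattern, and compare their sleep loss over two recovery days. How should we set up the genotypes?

Our driver is the trusted label, and ventral nerve cord neurons may be its T cells or vital tissues. A mutation affecting only those neurons could then pass for a homeostatic defect. Unlike T cells, they cannot be filtered out during analysis, so the exclusion must be bred in.

Induction and the later loss can depend on different cells in one driver, the loss probably on the cord. Because this rests on one line, test ours.

1. Make mutant and wild-type flies with and without tsh-Gal80, with parental controls.
2. Verify that Gal80 removes cord GFP and preserves the brain target.
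3. Record baseline at 22°C, 24 hours at 29°C and recovery together.
4. Test Gal80's effect on each phase separately. If wild-type flies keep their induction but show no later loss, don't use this assay to judge the mutant's homeostasis.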